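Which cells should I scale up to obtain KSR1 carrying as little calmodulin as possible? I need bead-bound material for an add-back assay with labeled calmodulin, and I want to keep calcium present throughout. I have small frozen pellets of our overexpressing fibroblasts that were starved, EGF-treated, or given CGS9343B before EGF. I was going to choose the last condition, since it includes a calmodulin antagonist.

**Best answer:** An immunoprecipitate can retain the binding differences that existed at harvest, even after hours in calcium buffer. EGF quickly drives calmodulin off KSR1, whereas CGS9343B pretreatment holds binding near its unchanged resting level. Your choice would probably give occupied scaffold, so favor five minutes of EGF alone.

This behavior has narrow support, so pilot it. Compare starved with EGF-treated pellets first, then drug with and without EGF, adding the missing drug-only dish. Blot the precipitates and scale up whichever condition gives the lowest calmodulin-to-KSR1 ratio.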